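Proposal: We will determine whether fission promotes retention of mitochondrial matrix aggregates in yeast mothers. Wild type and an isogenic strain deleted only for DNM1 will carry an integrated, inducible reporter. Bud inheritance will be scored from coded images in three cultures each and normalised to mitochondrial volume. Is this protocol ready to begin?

Review: Scorer bias, the usual objection, is handled by coding the images. My concern is that one mechanism is removed while only the eventual outcome is observed. Anything else capable of achieving that outcome will make the mechanism seem minor. An Alix protein fragment, for instance, still captures its partner Gag after losing one binding contact, because a second holds on.

In this mutant, the fallback is a mitochondrial net, built by fusion that nothing opposes. Aggregates crowd into it, and retention can surpass wild type. The authors could conclude that fission hinders retention, and normalisation will not protect them, because aggregates do not scale evenly with volume.

I recommend revising the strains before starting. Since dnm1Δ alone masks the defect, the principal comparison should use tubular dnm1Δ fzo1Δ, with DNM1 deleted first. Add dnm1Δ mgm1Δ to test residual clustering through the matrix, noting that Mgm1 also shapes cristae. Measure clustering alongside inheritance, and attribute any defect to the combined loss of fission and fusion.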